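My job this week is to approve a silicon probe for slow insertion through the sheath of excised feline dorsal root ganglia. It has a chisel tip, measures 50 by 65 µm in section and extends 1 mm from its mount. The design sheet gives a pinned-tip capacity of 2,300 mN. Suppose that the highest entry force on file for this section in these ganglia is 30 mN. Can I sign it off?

A shank's buckling load depends on how its tip is held, and it falls about eightfold from pinned to completely free. I would worry about a thin shank with only a three- to fivefold pinned-tip margin, since those often fail on these ganglia. Mine has 2,300/30, a margin of more than 75 over the highest force. Even the worst case leaves about 280 mN, or nine times that force, where about three is enough. The ordinary calculation gives the right decision, and I will approve the probe as drawn.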